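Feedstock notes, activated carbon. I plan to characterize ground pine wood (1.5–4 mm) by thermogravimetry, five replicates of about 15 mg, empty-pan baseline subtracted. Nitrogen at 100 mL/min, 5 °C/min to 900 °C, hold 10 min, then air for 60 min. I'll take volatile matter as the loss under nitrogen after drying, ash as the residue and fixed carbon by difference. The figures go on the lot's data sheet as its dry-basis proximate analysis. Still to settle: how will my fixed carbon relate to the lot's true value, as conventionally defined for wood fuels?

Fixed carbon is defined by the test used to measure it. For wood fuels, volatile matter is the loss when a covered crucible goes straight into a hot furnace for seven minutes (900 °C in ISO 18123, 950 °C in ASTM E872). That heats the sample at hundreds of degrees per minute, whereas my ramp takes nearly three hours.

Could that change the split between vapor and char? It would hardly matter for a material that volatilizes completely, but in pine the two pathways compete. Slow heating gives more time for dehydration and cross-linking, leaving more char, which I would count as fixed carbon. My small, swept sample loses tar more readily than one in a covered crucible, but that probably offsets only part of the gain. Replicates and baseline subtraction won't remove the bias.

For the data sheet, I'll use the standard crucible method and label any TGA figures with their heating program. As planned, my fixed carbon will probably exceed the conventional value by roughly a few percentage points, with volatile matter correspondingly low.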